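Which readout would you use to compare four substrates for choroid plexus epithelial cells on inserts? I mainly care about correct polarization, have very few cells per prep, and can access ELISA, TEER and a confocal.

I'd use confocal immunostaining, because it shows polarity directly and gives you many cells to score from one small insert.

1. Use 6.5 mm inserts, seeded at the same confluent density. Put all four substrates in every prep, aiming for at least three independent preps.
2. Follow TEER on those same inserts, subtracting a coated blank for each substrate. Fix them on the same day once readings plateau, using 4% paraformaldehyde for 10–15 minutes.
3. Stain for Na⁺/K⁺-ATPase, ZO-1 and nuclei. The pump should be apical in choroid plexus, unlike in most epithelia. Add basolateral AE2 if you have a spare channel.
4. Collect z-stacks at about 0.3 µm steps from five preselected positions, using identical settings. Mount with a spacer to avoid flattening the cells.
5. Compare the apical to basolateral ATPase intensity ratio, scored blind, with each prep as one replicate.

Test the antibodies on spare native tissue first, since some work better after methanol fixation. Halving each fixed membrane gives you a second staining panel.

TEER is a useful tiebreaker, but a tight layer can still be incorrectly polarized. Transthyretin ELISA on both compartments is worth adding if secretion matters, provided the barrier is tight and you compare total amounts rather than concentrations.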